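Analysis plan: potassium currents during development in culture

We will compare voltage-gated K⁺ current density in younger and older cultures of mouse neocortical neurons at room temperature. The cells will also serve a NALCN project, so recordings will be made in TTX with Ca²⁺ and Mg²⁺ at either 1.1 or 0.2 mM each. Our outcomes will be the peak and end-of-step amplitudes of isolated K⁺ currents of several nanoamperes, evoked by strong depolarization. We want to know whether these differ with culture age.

Large, isolated voltage-gated K⁺ currents in cultured neocortical neurons show no detectable change in peak or end-of-step amplitude between these two divalent concentrations. We can therefore compare the amplitudes directly across baths.

The same solution change needs more care when the target is NALCN. The small Gd³⁺-sensitive response to lowered divalents reverses near −60 mV in these neurons, possibly because an outward component offsets NALCN near rest. Estimating that channel calls for recordings across voltages and, for a mixed response, scaling from −100 mV, with possible error in either direction. Our outcomes are the large K⁺ currents themselves. They involve no attempt to assign a small difference current to NALCN, so that scaling has no role here, whatever produces the outward component.

The analysis will proceed as follows:

1. We will apply the same seal and series resistance criteria to both age groups, because large currents are vulnerable to voltage error.
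2. We will use the same holding potential, test voltages and leak subtraction for every cell.
3. We will measure peak and end-of-step current in windows fixed before the groups are examined.
4. We will divide each amplitude by cell capacitance, so that growth alone is not mistaken for greater current density.
5. We will compare ages at matching test voltages, accounting for cells that share a culture preparation. A neuron recorded in both baths will count as one cell with repeated measurements.
6. We will report the age differences with confidence intervals and list the bath used for each recording.

Our conclusions will concern these large currents only, since their stability does not identify the small outward current seen near rest. Recordings from both solutions will enter the age comparison without any correction for divalent concentration.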